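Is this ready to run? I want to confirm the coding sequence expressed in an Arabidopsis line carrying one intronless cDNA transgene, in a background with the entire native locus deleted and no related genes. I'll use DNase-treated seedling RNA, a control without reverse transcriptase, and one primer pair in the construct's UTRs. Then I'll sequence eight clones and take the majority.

Contaminating DNA is the obvious worry with an intronless gene, but your DNase treatment and control cover it.

I also look twice whenever a majority is counted after amplification, because an easily copied sequence can overtake a more plentiful one. At native plant loci, duplicated first exons with different 5′ UTRs sometimes produce just that contest, and the winning clone changes with the forward primer.

A contest needs at least two kinds of template, however. You have removed the native locus, and your single transgene supplies one first exon and one coding sequence. There is no alternative form for the primers to underrepresent.

Run it as written, with the one primer pair. Sequence your eight clones and report their consensus as the expressed coding sequence.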